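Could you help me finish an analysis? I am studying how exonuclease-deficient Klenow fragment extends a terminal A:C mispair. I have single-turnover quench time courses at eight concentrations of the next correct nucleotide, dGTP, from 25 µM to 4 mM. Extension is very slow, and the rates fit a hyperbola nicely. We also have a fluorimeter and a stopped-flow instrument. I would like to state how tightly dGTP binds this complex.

Call your fitted midpoint Km for now. Even if dGTP leaves much faster than it reacts, that midpoint could be several times the net Kd, possibly because a second, loosely bound dGTP accelerates chemistry. Support for this is limited to one enzyme and mispair, so test yours directly.

The decisive experiment is an equilibrium titration. Attach a fingers-domain fluorophore, confirm normal activity and fidelity, and add excess DNA with a dideoxy-terminated primer. Start dGTP far below your midpoint, correct for dilution and inner-filter absorption, and fit the net Kd.

Next, collect stopped-flow rates at fixed free magnesium and fit kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. Confirm that Kground/(1 + kclose/kopen) reproduces the titration. Check kopen by trapping released dGTP with excess unlabelled enzyme on extendable DNA.

Because the blocked primer could itself cause a difference, repeat the stopped-flow work with the normal primer and fit everything globally with matched quench data. Add activation by a second nucleotide only if simpler schemes fail, then check its confidence contours and flux.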